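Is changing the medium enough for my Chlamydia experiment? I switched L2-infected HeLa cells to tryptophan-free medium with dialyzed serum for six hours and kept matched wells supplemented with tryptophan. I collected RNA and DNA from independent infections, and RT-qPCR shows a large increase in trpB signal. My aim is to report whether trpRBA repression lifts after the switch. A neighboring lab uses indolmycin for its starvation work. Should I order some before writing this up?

Your medium change is sufficient. Indolmycin matters when someone is looking for polarity, the loss of RNA downstream of tryptophan codons, and finds none after withdrawal alone. That response appears to need a more severe shortage than derepression does, so induced trpRBA cannot validate such a negative. Your question is about derepression itself, which withdrawal readily produces and which you have measured directly.

Go ahead with a standard expression analysis.

1. Confirm that your primers give a single product and amplify at 95–105% efficiency. Check the no-template wells and the reactions without reverse transcriptase, since bacterial DNA would amplify just like your cDNA.
2. Average technical replicates and convert the trpB Ct values to quantities using a standard curve. Make sure that the supplemented samples lie within its range, because repressed expression can be low. If they fall below it, report the induction as a lower bound.
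3. Measure chlamydial genome copies in the matching DNA samples. Correct both measurements for dilution and for the fraction of each culture assayed.
4. Divide transcript quantity by genome copies. This accounts for differences in bacterial load, which a host housekeeping gene would miss.
5. For each infection, divide the normalized value in tryptophan-free medium by that in supplemented medium harvested at the same time. Matching the time matters because chlamydial expression changes through development.
6. Analyze the log-transformed fold changes, treating independent infections as the replicates. Show the individual values with their geometric mean and confidence interval.

Induction can reach roughly a hundredfold within six hours, so a large increase is believable, though that figure is not a pass mark. In the methods, give the medium, the serum treatment and the time after infection at which you made the switch.

If the increase holds after normalization, report that tryptophan withdrawal derepressed trpRBA, as measured by trpB RNA. You need no additional treatment for that claim.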